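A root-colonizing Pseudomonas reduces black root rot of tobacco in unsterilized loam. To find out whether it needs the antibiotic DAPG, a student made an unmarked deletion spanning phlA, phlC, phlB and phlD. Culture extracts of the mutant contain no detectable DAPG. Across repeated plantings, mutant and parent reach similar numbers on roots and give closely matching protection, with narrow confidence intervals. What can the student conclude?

A cell makes DAPG when it has both phloroglucinol and active PhlABC. Phloroglucinol can come from its own PhlD or from outside, so a mutant lacking only phlD may be a nonproducer in culture and a producer in soil.

This deletion also removes PhlABC. However much phloroglucinol the loam supplies, the mutant cannot convert it. It follows that the ordinary comparison with the parent is valid, and no further deletion is needed. Since colonization and protection match, the strain's DAPG production is probably dispensable under these conditions.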